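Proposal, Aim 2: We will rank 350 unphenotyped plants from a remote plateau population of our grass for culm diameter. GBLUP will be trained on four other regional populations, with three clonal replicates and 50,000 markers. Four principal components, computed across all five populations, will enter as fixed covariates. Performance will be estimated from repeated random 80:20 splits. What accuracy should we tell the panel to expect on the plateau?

Review: This aim estimates regression coefficients over one range of ancestry and uses them over another. Wherever a predictor barely varies in the fitting data, its coefficient is poorly determined, and treating it as fixed leaves that error unshrunk. The error stays invisible until cases arrive that do vary along it.

A remote population may largely define one of your components. Its slope would then rest on slight differences among training plants, yet could dominate the ordering of plateau plants. Your splits never create that circumstance, so they will probably overstate accuracy, and may suggest that the covariates cost nothing.

I would promise no figure yet. When the target population is missing from training, fixed components often leave its internal ranking about as good, but occasionally make it far worse, probably through this extrapolation. A population factor more regularly takes a smaller toll. Say that laboratories have had mixed outcomes, and that you will test the matter.

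Rewrite the aim around a model whose only fixed effect is the mean, using design-adjusted diameters and relationships among all five populations. Hold back each training population whole, calculate accuracy within it, and accept covariates only for a consistent advantage. Give the panel both the mean and the poorest result. Finally, subtract the leading components' contribution from the relationship matrix. If few links remain between plateau and training plants, warn that even the poorest figure may be optimistic.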